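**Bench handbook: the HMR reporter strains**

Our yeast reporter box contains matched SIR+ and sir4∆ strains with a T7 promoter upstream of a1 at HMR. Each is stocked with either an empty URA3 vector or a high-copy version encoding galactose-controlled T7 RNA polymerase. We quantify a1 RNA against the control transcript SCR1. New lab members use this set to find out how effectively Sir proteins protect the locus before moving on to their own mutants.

1. **Never propagate these strains on galactose, even on plates.** This matters more than anything below. Permanent induction is convenient, but silencing leaks when polymerase is present for long periods. Expect repression in the low hundreds soon after induction and only two- or threefold after continuous growth. The mechanism is unsettled.

2. **Inoculate three separate colonies of each strain into uracil dropout medium with 2% raffinose.** Shake overnight at 30°C. Raffinose leaves cells ready to respond, whereas glucose causes a lag. Carry the empty-vector strains along, because unsilenced HMR gives background RNA without T7 polymerase.

3. **Reset to OD600 0.15, grow to 0.7, and withdraw a sample.** This establishes the uninduced baseline.

4. **Add one-ninth volume of prewarmed 20% galactose.** The resulting 2% gives exposure a defined beginning.

5. **Collect at 0.5, 1, 2, 4 and 8 hours.** The early points capture protection, and the later ones show escape. Feed with warm galactose medium to hold OD600 at 0.7–0.8, so growth conditions stay comparable.

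6. **Snap-freeze separate RNA and protein pellets immediately.** Keep them at −80°C to preserve each time point.

7. **Blot for polymerase across both time courses.** A strain that makes less enzyme would look falsely protected.

8. **Run RT-qPCR on randomly primed total RNA.** The transcripts seem to be only partly polyadenylated, and they give no usable protein readout. Serially dilute sir4∆ RNA to locate the detection floor. A SIR+ reading below that floor supports only a minimum value for repression.

9. **Compute (a1/SCR1 in sir4∆) ÷ (a1/SCR1 in SIR+) for every harvest.** Two hours is our default comparison. Verify on your first attempt that sir4∆ is strongly expressed by then and SIR+ has hardly risen. Repeat that check if you change the locus or plasmid, since the timing may not transfer.

10. **Record the induction time beside every ratio.** The number cannot be interpreted without it. It also does not identify which step of transcription is blocked or predict how other promoters will behave.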